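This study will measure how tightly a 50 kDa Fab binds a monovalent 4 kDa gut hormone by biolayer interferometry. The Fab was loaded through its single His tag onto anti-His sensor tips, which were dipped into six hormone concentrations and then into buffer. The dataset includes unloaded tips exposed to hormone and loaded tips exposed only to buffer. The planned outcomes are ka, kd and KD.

After subtracting both controls, we will inspect the traces for association downturns or negative tails that grow with concentration, and rule out binding to unloaded tips. Global 1:1 fitting will be used only if neither feature appears.

Antigen binding can apparently release singly His-tagged Fab, a loss that buffer-only tips cannot reproduce. Losing 1% of this Fab would cancel about an eighth of the maximum hormone signal, biasing both rates.

If either feature appears, the phases will be fitted separately:

1. Association, cut before any downturn, will be fitted to R = Req × (1 − exp(−kobs × t)). The slope of kobs against molar concentration gives ka.
2. Dissociation, timed from transfer into buffer, will be fitted to R = A × exp(−kd × t) + offset, allowing negative offsets.
3. KD will be calculated as kd/ka.

The mechanism is unproven and this workaround lacks independent validation, so we will shift the windows, omit the highest concentration and report all exclusions. Unstable estimates or curved residuals will prompt a repeat with biotin capture.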